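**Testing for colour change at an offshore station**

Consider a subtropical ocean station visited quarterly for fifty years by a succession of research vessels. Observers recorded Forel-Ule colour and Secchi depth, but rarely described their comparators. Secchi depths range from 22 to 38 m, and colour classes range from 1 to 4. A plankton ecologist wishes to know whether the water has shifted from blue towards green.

Historical colour records can show false browning when early crews carried only the Forel set (1-11) and later crews added the Ule set (12-21). This requires water brown enough to exceed class 11, so an absence of high classes is suspicious in very turbid samples.

Here the disc is always visible to at least 22 m, and colour never approaches 11. Either kit would cover this water, so no years need excluding on that account. Apply routine quality checks, then run a seasonal Kendall test on all fifty years, allowing for ties and serial correlation.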